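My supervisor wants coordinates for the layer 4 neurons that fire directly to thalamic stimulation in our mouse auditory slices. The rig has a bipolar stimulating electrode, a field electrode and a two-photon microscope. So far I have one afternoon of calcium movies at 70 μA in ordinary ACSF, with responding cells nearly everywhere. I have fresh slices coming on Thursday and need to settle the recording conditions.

Such widespread activity probably means UP states, and calcium signals are too slow to tell me who fired before the network joined in. My first instinct is to turn the stimulator down. But these bursts often need less current than short-latency spikes, so I would lose my targets before I lost the bursts.

I should change the bath instead. I will find a current at which four pulses at 40 Hz reliably trigger UP states, monitored in layer 5. Then I will switch to phosphate-free, sulfate-free ACSF with about 4 mM CaCl₂ and 4.2 mM MgCl₂. I can proceed only if the bursts stop and the early field potential holds. Persistent bursts mean trying less current in both solutions.

My coordinates will come from averaging at least nine burst-free trials in high divalents, with a cutoff of three baseline standard deviations. I will check washout and patch a few cells for timing, remembering that this bath raises spike threshold and may hide targets. Since the threshold ordering is only thinly established, Thursday starts with an intensity series.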